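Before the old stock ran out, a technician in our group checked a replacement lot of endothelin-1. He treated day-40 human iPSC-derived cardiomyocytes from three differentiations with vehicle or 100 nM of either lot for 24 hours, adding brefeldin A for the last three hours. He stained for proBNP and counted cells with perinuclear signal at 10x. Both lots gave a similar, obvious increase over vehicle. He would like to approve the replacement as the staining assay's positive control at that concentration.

He can approve the lot on the evidence he has.

The time to distrust this stain is when an unremarkable well is used to declare a test compound inactive. Human stem cell-derived cardiomyocytes can increase natriuretic peptide transcripts a few times over without a detectable change in proBNP-positive cells, so that kind of verdict needs quantitative PCR for NPPA and NPPB.

Here the only substance being tested is endothelin-1 at a strongly stimulating dose, which the stain readily detects. Nothing is being declared inactive. He wants to know whether the new material produces the expected staining, and he has measured exactly that, beside the old material and in the same cells. RNA measurements would not alter the decision.

To finish, he should apply one intensity cutoff to all conditions within each run, calculate the positive fraction for each differentiation, and record that the new lot meets the laboratory's usual acceptance range. The record should state that approval covers use at 100 nM, because a single high concentration does not establish equal potency at lower doses.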